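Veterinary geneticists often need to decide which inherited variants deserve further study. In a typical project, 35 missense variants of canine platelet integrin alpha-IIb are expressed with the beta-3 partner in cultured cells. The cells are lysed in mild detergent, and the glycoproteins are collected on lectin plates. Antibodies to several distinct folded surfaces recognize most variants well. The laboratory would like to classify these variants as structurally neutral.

Such a classification could dismiss damaging variants. The plate reports on integrin that has been solubilized and enriched, and the same antibodies may give a much less reassuring answer on integrin in cell membranes. The reason is unsettled, and evidence across proteins is sparse, so the comparison must be made directly.

Take the apparently neutral variants, along with the failures, into flow cytometry of fixed, permeabilized cells. Rechecking failures alone cannot expose a false pass. Titrate each assay against wild type to obtain a linear response, seeking a cytometry signal over five times background. Percent binding equals 100 × (variant − mock)/(wild type − mock). Put aside variants below about 40% expression, measured through a linear epitope. Then apply one rule to both datasets: binding under 50% for the entire conformational panel indicates possible misfolding.

Retention in both formats supports structural tolerance. Where replicates confirm a conflict, record the variant as format-dependent and test surface delivery or fibrinogen binding after activation. Neither format automatically prevails, and lost function alone does not prove misfolding.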